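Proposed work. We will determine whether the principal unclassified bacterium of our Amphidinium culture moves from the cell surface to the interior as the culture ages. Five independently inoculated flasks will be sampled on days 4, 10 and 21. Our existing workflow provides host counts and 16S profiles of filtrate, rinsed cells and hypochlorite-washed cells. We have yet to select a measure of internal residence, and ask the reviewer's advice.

Colleague's comments. Time courses often invite a complaint of pseudoreplication, which your five independent flasks answer. My concern is that the workflow offers only resistance to a chemical as evidence of shelter. Wherever that substitution is made, a weak surviving signal is ambiguous. Few targets may have been sheltered, the shelter may have leaked, or a real sheltered population may have been dwarfed by an exposed one.

The handiest measure here would be the bleached share divided by the rinsed share, and it could suggest that the bacterium stays outside at every age even if it is inside throughout. Hypochlorite can take an internal bacterium of dinoflagellates from about a third of reads to less than 5%. Harm to internal DNA and an abundant extracellular form are both plausible, unproven explanations. Whether your strain behaves similarly is unknown, and if either effect varied with age, it could also mimic migration.

Please make the measure a microscopic one. Fix cells on each sampling day, hybridize with a taxon-specific fluorescent probe, and include an antisense control. In orthogonal confocal views of many cells per flask, count internal and wall-bound bacteria separately, confirming by electron microscopy where feasible. Keep rinsed cells versus filtrate as your evidence of association. For any date that shows depletion but lacks images, present both percentages and describe the bacterium as closely associated, with its location unresolved.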